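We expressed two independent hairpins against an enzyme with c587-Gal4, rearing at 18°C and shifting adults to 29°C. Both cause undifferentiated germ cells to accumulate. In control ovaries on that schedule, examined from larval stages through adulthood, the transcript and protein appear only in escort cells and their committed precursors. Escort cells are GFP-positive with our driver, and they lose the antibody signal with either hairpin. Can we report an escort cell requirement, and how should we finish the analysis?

Your enzyme is confined to the escort lineage throughout ovarian development, and that makes the straightforward reading appropriate. Attribution with c587 becomes difficult when a target is also made in cap cells, because RNAi can remove it there even though GFP is invisible. Your cap cells have none of this enzyme to lose, so any hairpin they make has no intended target. The cells that express the gene are the ones in which you have confirmed depletion.

Go ahead with the usual analysis. Count undifferentiated germ cells per germarium, blind to genotype, for both hairpins and for driver-only and hairpin-only controls on the same temperature schedule. Sample several females per genotype, and account for germaria coming from the same female. Report the protein remaining as background-subtracted escort cell intensity in the knockdown divided by the corresponding control value.

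You can then shade the escort cells in your diagram and conclude that the escort lineage needs the enzyme to support germ cell differentiation. No extra driver is needed to exclude cap cells.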